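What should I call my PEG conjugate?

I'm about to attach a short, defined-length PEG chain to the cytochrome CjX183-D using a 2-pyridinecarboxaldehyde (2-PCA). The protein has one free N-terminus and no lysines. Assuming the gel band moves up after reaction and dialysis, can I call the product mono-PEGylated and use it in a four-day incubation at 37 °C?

A band shift won't justify that name. Despite lacking lysine, CjX183-D takes extra 2-PCA labels, at sites still unidentified, and roughly a quarter to two-thirds stays doubly labeled through dialysis.

Dialyze an aliquot at 4 °C for 24 hours, then count PEG chains by intact mass spectrometry. Count again after four days of dialysis at 37 °C. Don't rely on warmth to remove extras, since with some 2-PCAs they last a week on this protein. If doubles survive the cold step or too little single label lasts, change reagent and retest.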